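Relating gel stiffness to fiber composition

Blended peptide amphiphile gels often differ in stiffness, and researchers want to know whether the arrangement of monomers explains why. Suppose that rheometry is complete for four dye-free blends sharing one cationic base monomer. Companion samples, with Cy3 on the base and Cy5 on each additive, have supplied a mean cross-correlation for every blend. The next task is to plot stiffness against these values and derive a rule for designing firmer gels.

Any such rule depends on the mixing axis being right. Stiffness came from unlabeled fibers, whereas correlation came from fibers whose dyes may have altered each blend differently. A convincing trend could therefore reflect labeling, even at a few mole percent.

Before fitting anything, remake the companion samples with Cy5 on the base and Cy3 on the additives. Inspect each version's per-fiber distribution without averaging the two. Sensitivity varies unpredictably, so this comparison is the check. Abandon correlation as the axis if blends change places or move about as far as they lie apart.

Build the mixing order from dye-free samples at their assembly plateau. Across compositions at one total concentration, calculate the circular dichroism residual θmix − [xθbase + (1 − x)θadditive], where x is the base's mole fraction. Residuals exceeding replicate error suggest mixing. Corroborate them with hydrogen/deuterium exchange mass spectrometry, asking whether the two monomers exchange more alike when blended than when pure.

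Finally, compare stiffness across the qualitative categories on which both methods agree. Neither supplies a block length for a quantitative mechanical model.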